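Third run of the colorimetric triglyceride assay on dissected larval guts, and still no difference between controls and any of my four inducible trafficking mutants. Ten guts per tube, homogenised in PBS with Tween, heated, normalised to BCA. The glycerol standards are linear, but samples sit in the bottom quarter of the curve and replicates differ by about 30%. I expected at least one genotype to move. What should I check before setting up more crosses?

My best bet is that the assay can't yet see the difference. With low signal and 30% scatter, a moderate change would disappear, so hold off on crosses and troubleshoot with spare control larvae.

First, raise the signal. Try 10, 20 and 40 guts in the same 100 µl of cold PBS with 0.05% Tween, and add standards at the low end. Homogenise thoroughly, remove the BCA aliquot, then heat at 70°C for ten minutes. Assay the mixed homogenate, because spinning first can lose lipid to the floating layer. Signal should scale with gut number and land mid-curve. If it stays low, try a fluorometric kit.

Next, check that you are measuring triglyceride. Glycerol standards don't test the lipase, so run a triglyceride standard, alone and spiked into homogenate. Read each sample with and without lipase and subtract, since free glycerol and gut colour can account for much of a weak reading. Poor recovery in both standards points to the reagent, while poor recovery only in homogenate suggests interference.

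Then locate the scatter by assaying one homogenate in triplicate. If those wells disagree, look at mixing and pipetting. If only separate tubes disagree, suspect clinging fat body, food in the lumen or mixed ages. Use feeding larvae from four-hour lays, clean each gut carefully, and calculate results per gut as well as per protein to see whether the BCA is adding noise.

The most useful positive control is fat body knockdown of apolipophorin, which loads the gut with lipid. For a quicker check, compare fed larvae with ones starved overnight. If the assay can't separate those, your negative result says little.

Finally, confirm induction with a reporter or trafficking readout, and check whether you are harvesting too late. With dominant-negative dynamin, droplets can build up within 3 to 6 hours and be strongly reduced by 24. Other trafficking blocks may behave differently, so stain a few guts per genotype with Nile red at 3, 6, 12 and 24 hours, and harvest when loading is clearest. Staining also reveals local changes that vanish in a whole-gut average. If induction and the assay both work and staining looks unchanged throughout, these mutants may really leave triglyceride alone.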